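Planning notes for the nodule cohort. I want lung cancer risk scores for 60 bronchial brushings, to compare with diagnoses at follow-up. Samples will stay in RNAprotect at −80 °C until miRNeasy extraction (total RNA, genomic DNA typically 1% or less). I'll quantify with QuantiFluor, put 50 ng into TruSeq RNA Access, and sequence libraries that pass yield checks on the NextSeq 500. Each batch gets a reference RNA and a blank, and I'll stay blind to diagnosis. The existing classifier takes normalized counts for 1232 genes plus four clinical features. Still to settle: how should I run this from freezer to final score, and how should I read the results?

RNA Access converts RNA to cDNA and captures coding sequences, so it tolerates partial degradation. Capture can also recover genomic DNA, but 1% is only about 0.5 ng per input, spread across a mostly noncoding genome. That is too little to move scores appreciably.

I'll thaw and pellet the cells, remove the RNAprotect, lyse in QIAzol and extract in mixed batches. After recording concentration and DV200, I'll prepare libraries from 50 ng and sequence those passing yield checks. Blanks should give negligible library, reference RNA should score within its expected range, and samples must meet preset depth and mapping limits. Failures get repeated or reported as having no result.

I'll apply the classifier's original alignment and normalization, add the four clinical features, and lock scores and categories before unblinding. Scores estimate risk and are not diagnoses. At follow-up, I'll report cancers per category, sensitivity, specificity and AUC with confidence intervals. With 60 patients, a sensitivity estimate will be uncertain by roughly 15 to 20 percentage points, depending on cancer numbers.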